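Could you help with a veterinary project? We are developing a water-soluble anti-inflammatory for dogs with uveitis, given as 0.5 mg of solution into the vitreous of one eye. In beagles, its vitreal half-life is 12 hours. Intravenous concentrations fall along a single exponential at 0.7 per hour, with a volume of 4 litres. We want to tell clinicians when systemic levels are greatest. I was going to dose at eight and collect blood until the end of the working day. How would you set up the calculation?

Arrange overnight sampling first, because your last draw could come while concentrations are still climbing. Drug leaving the vitreous can be held in an intermediate stage that empties almost as slowly, however fast the body clears it afterwards. Other drugs appear promptly, so keep the early draws too.

1. **Fix what you know.** Set k1 = 0.058/h, k5 = 0.7/h and V = 4 L. Make sure the rates were estimated with proportional weighting, so that low concentrations count. Your intravenous curve needs no peripheral compartment.

2. **Write the transit model.** For vitreal, transit and central amounts, use dA/dt = −k1·A, dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C. Begin with 0.5 mg in A and nothing elsewhere. Plasma concentration is C/V.

3. **Simulate both routes.** Dropping B and feeding k1·A into C puts the peak near 4 hours. With transit, Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5, where the first term is 1/k1 for equal rates. Setting k2 to three times, once and one third of k1 gives about 11, 19 and 30 hours.

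4. **Cover that whole range.** Collect at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 30, 36, 48 and 72 hours. If the first tube is highest, you may have missed an earlier peak.

5. **Estimate k2 from those samples.** Leave the other rates fixed. If you add dose levels, confirm proportionality and share k2 among them. Refit V only if it was imprecise, and check that it stays inside its original confidence interval.

6. **Compare the rise, peak and tail under each model.** Total area equals dose/clearance either way, so it cannot help. A k2 far above k1 means direct transfer is adequate.

The delay is supported by few compounds, reports conflict, and there is no established way to scale it to dogs. Verify the timing in your animals before advising clinicians.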